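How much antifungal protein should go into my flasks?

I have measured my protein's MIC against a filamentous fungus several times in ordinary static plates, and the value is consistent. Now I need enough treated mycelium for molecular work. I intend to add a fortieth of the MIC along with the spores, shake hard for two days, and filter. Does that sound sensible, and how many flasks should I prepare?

Your MIC comes from spores germinating in a tiny, still volume, scored at a particular time. Your harvest will come from a large, aerated, constantly mixed culture, where the same protein can be far more potent. A sixtieth of the plate MIC can give no growth, and around 1/130 can cost some 95% of the mycelium, even when the broth is richer and more heavily seeded. At a fortieth, you might have nothing to filter however many flasks you prepare.

Nobody has pinned down the reason, and support is limited to one protein-fungus pair, so test yours. Set up flasks exactly as you will for the real harvest. Leave one untreated and run twofold dilutions from MIC/16 to roughly MIC/1,000. Reaching well below MIC/100 is the important part. Widen the range if you miss partial growth, weigh the harvests, and take a dose that reliably inhibits while leaving enough to use. Then divide the mass you need by that dose's yield per flask and round up.

If you only want the acute response, grow the mycelium first and treat it for one to three hours.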